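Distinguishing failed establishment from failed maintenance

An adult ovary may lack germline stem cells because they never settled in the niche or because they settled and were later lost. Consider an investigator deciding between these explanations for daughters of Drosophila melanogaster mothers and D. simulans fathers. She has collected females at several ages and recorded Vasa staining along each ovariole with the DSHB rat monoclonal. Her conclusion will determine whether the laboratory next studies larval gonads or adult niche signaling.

A quick reading would diagnose failed maintenance wherever an unstained germarium adjoins stained older chambers, as though the last germ cells had differentiated and left. Yet a continuously occupied ovariole can give the same picture. From the germarium through stage 3, these hybrids have detectable Vasa only from the simulans allele. The monoclonal binds only the melanogaster product, which appears afterward.

The age series must therefore be rebuilt with an antibody demonstrated to stain germaria in both parental species. Choose exposures using hybrid germaria, select ovaries by the same rule throughout, and calculate the occupied fraction at each age. Confirm vacancies with Traffic jam and alpha-spectrin, and count stem cells only where a round spectrosome accompanies niche position. Because knowledge of the delay is limited to young adults of one genetic background, apply both Vasa antibodies together at every age.

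A decline in verified stem cells supports failed maintenance. Scarcity from eclosion onward directs attention to earlier development. Neither inference is safe from the monoclonal alone.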